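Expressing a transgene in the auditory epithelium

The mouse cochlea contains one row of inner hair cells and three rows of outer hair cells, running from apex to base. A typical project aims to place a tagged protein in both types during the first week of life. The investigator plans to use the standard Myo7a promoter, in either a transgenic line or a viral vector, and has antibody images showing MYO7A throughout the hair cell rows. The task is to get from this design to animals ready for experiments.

A protein's distribution does not guarantee the reach of its promoter in a construct. In six-day-old Myo7a::Actin-GFP mice, inner hair cells express clearly, but outer hair cell expression falls from weak at the apex to occasional in the middle turn and essentially none at the base. MYO7A antibodies nevertheless stain every turn. The likely, though unconfirmed, reason is that basal outer cells make another form of MYO7A from a different transcription start. Other constructs using this promoter also express weakly or inconsistently in outer cells.

With a viral vector, begin by showing that a ubiquitous promoter in the same capsid labels the target outer hair cells. Correct delivery if it does not, because unreached cells are also dark.

For either kind of construct, collect a few cochleae at the experimental age, counterstain for the hair cell marker MYO6, and image with fixed settings. The decisive measurement is the number of transgene-positive cells divided by the number of MYO6-positive cells, recorded separately for inner and outer hair cells in the apical, middle and basal turns. Where intensity matters, divide the transgene signal by MYO6 staining, which is steady along the neonatal cochlea.

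Retain the promoter when the required outer cells express enough. When both cell types are dim, troubleshoot the construct and detection. When inner cells are bright and the required outer cells are too dim, try another driver. A first option combines Atoh1-Cre or Gfi1-Cre with a construct containing, in order, the ubiquitous CAG promoter, a loxP-flanked stop cassette, the coding sequence and a polyadenylation signal. Pou4f3 and Myo15 regulatory elements are candidates for direct expression.

None of these is established as an improvement. Put the replacement through the same scoring, examine onset, expression in other cells and effects on hearing, and adopt it only if it covers the target cells at the required age.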